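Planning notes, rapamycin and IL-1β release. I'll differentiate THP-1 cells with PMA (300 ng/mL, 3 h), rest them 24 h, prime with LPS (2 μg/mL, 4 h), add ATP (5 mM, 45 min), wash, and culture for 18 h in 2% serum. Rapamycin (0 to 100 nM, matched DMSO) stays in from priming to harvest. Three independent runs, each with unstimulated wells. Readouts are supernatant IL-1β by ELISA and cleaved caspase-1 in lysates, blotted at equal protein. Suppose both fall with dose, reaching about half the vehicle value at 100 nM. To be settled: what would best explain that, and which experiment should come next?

Let's first ask whether we could simply be losing cells. Halving IL-1β that way would take roughly half the monolayer, yet rapamycin at 100 nM mainly slows growth, and PMA-treated cells have largely stopped dividing. Cell loss alone also wouldn't halve cleaved caspase-1 at equal protein. ATP will kill some cells, but it does so in vehicle wells too, so toxicity is an unlikely explanation.

Now we put the clocks side by side. ATP triggers cleavage and release within tens of minutes, so our wash discards the first burst, and the 18 h sample measures continuing output. Could rapamycin just shift release into the discarded medium? It would have to enhance the early response substantially, and we have little reason to expect that. It inhibits mTORC1 within roughly an hour, leaving about three hours of priming, plus the whole collection period, to restrain translation and promote autophagy. Inhibition usually saturates at roughly 1 to 10 nM, so we expect the curve to flatten towards the top dose.

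Our best reading is that rapamycin really dampens caspase-1 activation and IL-1β output, most likely through autophagy clearing damaged mitochondria and inflammasome components, with reduced priming possibly contributing. Next we should repeat the titration with ATG5 or ATG7 knocked down, confirming the block by LC3 flux with and without bafilomycin. We can blot pro-IL-1β and NLRP3 before ATP, and assay the ATP medium for IL-1β and LDH. Losing the suppression would implicate autophagy, whereas persistent suppression with less precursor would point to priming or translation.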